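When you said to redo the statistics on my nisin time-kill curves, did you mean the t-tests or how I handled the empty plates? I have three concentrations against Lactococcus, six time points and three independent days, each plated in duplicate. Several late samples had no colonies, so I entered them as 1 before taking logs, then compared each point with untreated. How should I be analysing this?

Both need changing, starting with the empty plates. No colonies means below the detection limit, and entering 1 CFU/mL exaggerates killing and distorts the variance. If you plated 100 µL undiluted on each of two plates, your limit is 5 CFU/mL. Record those samples as below the limit for the volume and dilution you actually used.

Combine duplicates before taking logs, dividing total colonies by the total volume of original culture plated. Your n is three days. Separate t-tests at every point give 18 comparisons and ignore that you sampled the same cultures repeatedly.

I'd fit log10 CFU/mL with concentration, categorical time and their interaction, with day as a block and culture as a random effect, treating empty samples as left-censored. The R package brms can do this. Where all three days are blank, simply report a reduction greater than the measurable amount.

A simpler, defensible alternative is to calculate each culture's area under the log curve, setting blanks to the detection limit, then run an ANOVA with day as a block and Dunnett's test against untreated. State that this understates the strongest killing.

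Plot the individual days with the limit marked, and report when each concentration reaches a 3-log reduction.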